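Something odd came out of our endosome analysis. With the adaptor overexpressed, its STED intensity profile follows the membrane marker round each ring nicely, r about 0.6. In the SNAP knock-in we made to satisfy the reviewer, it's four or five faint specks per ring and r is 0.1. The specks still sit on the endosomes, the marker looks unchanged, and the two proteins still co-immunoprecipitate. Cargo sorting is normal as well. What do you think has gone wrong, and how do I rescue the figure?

Probably nothing has gone wrong. At endogenous levels you are likely resolving a few molecules or small clusters, whereas overexpression fills the ring. A handful of faint specks is too sparse for profile correlation, giving a low r even if every one is on the membrane, and photon noise lowers it further. The localisation, co-immunoprecipitation and normal sorting all support a working protein.

Incomplete SNAP labelling could be exaggerating the sparseness. Try fresh dye, such as SiR-SNAP at 1 µM for 30 to 60 minutes, and compare with 3 µM, including untagged parental cells to identify background specks. If the counts plateau, you have probably labelled what you can with SNAP. Halo often labels more densely, but a scarce protein can stay speckled. Also check the first STED frame against confocal for bleaching, and blot against parental cells in case tagging reduced the protein level. If it did, try another clone or the other terminus.

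Rebuild the figure around the knock-in. Report the fraction of endosomes carrying adaptor, specks per ring, and speck distance to the membrane compared with randomly placed spots in the surrounding area, across three experiments. Move the overexpression to a supporting panel. Thinning its photon counts to knock-in levels will show how much of the drop dimness alone explains.

If you still need a correlation, try a GFP knock-in in confocal, which samples more molecules per spot, against a Halo-tagged marker in STED. This needs rings well above 250 nm across and may not help, so pilot your existing line in confocal first.

Tell the reviewer that endogenous adaptor appears as discrete puncta on endosomes, and drop any claim of a continuous coat. Calling them nanodomains would need evidence that each contains several molecules.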